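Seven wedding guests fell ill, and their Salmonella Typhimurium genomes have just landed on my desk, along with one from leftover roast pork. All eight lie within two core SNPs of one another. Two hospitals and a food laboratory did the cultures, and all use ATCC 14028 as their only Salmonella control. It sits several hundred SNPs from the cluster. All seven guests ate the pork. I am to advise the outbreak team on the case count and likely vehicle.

I will recommend counting all seven cases and pursuing the pork as the likely vehicle, following our usual outbreak procedure.

Origin becomes hard to read when an isolate nearly matches a widely distributed control. Descendants of ATCC 14028 occur both in laboratories and outside them, so such a match could mean bench contamination, laboratory-acquired infection or ordinary exposure. These isolates are several hundred SNPs from that strain. Its stocks usually differ by a few SNPs, and occasionally by a dozen or more, so the control is clearly not their source. I have no reason to open an inquiry into its handling or search for engineered markers.

That leaves the routine work.

1. I will confirm sample identities, coverage and purity, as I would before releasing any cluster report.

2. I will check onset dates and meal histories against the case definition, and ask what the guests who stayed well ate. The shared meal and timing give the genetic similarity its meaning.

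3. I will search recent surveillance genomes for further close relatives and have those patients interviewed before adding them to the outbreak.

4. I will ask the food inspectors how the pork was supplied, cooked, stored and sampled. Leftovers can be contaminated after serving, and the genomes alone cannot say whether the problem began at the farm or in the kitchen.

5. I will advise withholding any remaining pork and starting the supplier traceback now, since other customers could be exposed.

My note to the team will say that seven patients and a food they all ate yielded closely related isolates, and that the laboratory and exposure evidence together support a common foodborne outbreak. The pork is the leading vehicle, and the point at which it became contaminated is still to be established.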